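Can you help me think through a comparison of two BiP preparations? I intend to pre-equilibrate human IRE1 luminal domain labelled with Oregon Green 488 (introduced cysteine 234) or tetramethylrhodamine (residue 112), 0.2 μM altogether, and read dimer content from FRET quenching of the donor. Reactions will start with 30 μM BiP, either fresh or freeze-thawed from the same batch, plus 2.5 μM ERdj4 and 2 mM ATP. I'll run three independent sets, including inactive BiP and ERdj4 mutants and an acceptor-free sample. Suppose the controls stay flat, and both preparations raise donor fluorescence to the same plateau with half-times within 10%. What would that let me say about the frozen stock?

I first want to know whether rising donor fluorescence really reflects IRE1 dimers coming apart. Absorption by the acceptor is negligible here: even 0.2 μM tetramethylrhodamine gives a peak absorbance of only about 0.02 over a centimetre, and that would not change as the reaction proceeds. Nonspecific association between dyes is also unlikely at this concentration. The flat acceptor-free sample argues against BiP directly brightening the donor, while the flat mutant controls show that recovery needs functional BiP and ERdj4. Together, those make chaperone-driven monomerization the convincing reading.

Next I consider how sensitive the comparison is. BiP is in 150-fold excess over IRE1, so the same plateau alone could conceal some inactive protein. Matching half-times adds better evidence, because the preparations also drive the reaction at the same speed. Still, if ERdj4 or IRE1 dissociation partly limits the rate, a 10% agreement in half-time need not mean a 10% agreement in active BiP concentration. That limits a numerical claim about specific activity, but it does not undermine a comparison of performance at your working concentration.

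I would say that the freeze-thawed stock retains ERdj4-dependent IRE1 monomerizing activity and performs like fresh BiP under these conditions, reaching the same extent with half-times within 10%. That supports using it for this assay at 30 μM after the same freezing treatment. If you also wanted to state what fraction of its activity survived, you would need to compare dilutions in a range where the rate depends on BiP concentration.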